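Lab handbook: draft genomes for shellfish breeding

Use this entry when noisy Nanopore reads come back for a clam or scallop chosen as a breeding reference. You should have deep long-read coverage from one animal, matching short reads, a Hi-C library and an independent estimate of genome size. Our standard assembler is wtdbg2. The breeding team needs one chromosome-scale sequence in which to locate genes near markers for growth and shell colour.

A draft picked hastily by its summary score may lack genes and joins that were present in a rejected run. Ordinary and homopolymer-compressed seeds can succeed in different regions, so combining their assemblies can surpass both.

1. Assemble twice, using `-x ont -p 0 -k 17` and `-x ont -p 19 -k 0`, to cover both seed types. Try `-L 15000` with around 70× coverage and a read N50 above 20 kb, lowering it if too little coverage survives. Run Flye too, because another assembler may do better.

2. Apply identical BUSCO settings and compare which genes each wtdbg2 draft completes. This step matters most, because matching totals can conceal different sets. Divide the count unique to the weaker draft by the number searched to estimate the largest likely gain.

3. Align the drafts, since a contig spanning a break is useful even without a new gene. Omit merging if the weaker draft supplies neither.

4. Run quickmerge with the more complete draft as query, so that it forms the backbone. Begin with `-ml 10000` and `-l` close to the other draft's N50. Some genes may fail to carry over.

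5. Evaluate all candidates at one polishing stage, because base errors lower BUSCO scores. Retain the merge only if completeness and contiguity improve, duplication barely changes and size remains credible. N50 cannot decide alone, as wrong joins increase it too. The approach rests on a single aphid genome, so this is your test of it in shellfish.

6. Polish the chosen draft to correct its consensus, starting with three Racon rounds and three short-read Pilon rounds. Then purge haplotigs, taking cutoffs from this animal's coverage histogram because depth varies between projects.

7. Check short-read k-mers against the assembly to expose lost or duplicated sequence. Scaffold with Hi-C and inspect the contact map to correct misjoins.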